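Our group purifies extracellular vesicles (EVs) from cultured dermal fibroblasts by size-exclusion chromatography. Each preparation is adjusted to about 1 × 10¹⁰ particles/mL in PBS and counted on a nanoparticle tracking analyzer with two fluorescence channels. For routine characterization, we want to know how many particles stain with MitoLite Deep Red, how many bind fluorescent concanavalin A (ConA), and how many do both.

1. Titrate each dye alone, avoiding saturation and particles in dye-only blanks, so that counts reflect the sample.
2. Prepare unstained, single-stained and simultaneously stained controls with matched volumes, concentrations and exposure times. These reveal interference.
3. **Give MitoLite a head start.** Add 1 µL of working solution to 10 µL of EVs and incubate in darkness at room temperature. Although the targets differ, adding ConA now can erase nearly all MitoLite counts, and the double positives with them.
4. After about an hour, add 1 µL of ConA without washing, and continue to two hours in total. This interval is a starting guess.
5. Dilute to 1 mL with PBS. Read scatter and both colors, then divide each fluorescent concentration by the scatter concentration to make tubes comparable.
6. **Divide each dual-stain fraction by its single-stain fraction**, because some loss can persist. If the shortfall exceeds replicate variation, lengthen step 3 or reduce ConA.
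7. Express double positives against each channel separately, since the totals can differ severalfold.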